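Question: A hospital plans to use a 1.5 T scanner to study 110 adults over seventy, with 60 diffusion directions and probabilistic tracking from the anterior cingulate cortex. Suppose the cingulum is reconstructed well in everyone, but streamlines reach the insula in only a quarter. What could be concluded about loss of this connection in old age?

Model answer: The two tracts face unequal tests, since one is a dominant bundle and the other must cross it. Tracking preferentially follows high-amplitude orientations, so it can reproduce a large tract beautifully while losing a small intersecting one.

Even in healthy young people, anterior–posterior bundles, including the cingulum, often mask cingulate routes to the insula and ventrolateral prefrontal cortex. The same should be suspected with this scanner and age group. Degeneration therefore cannot be inferred.

The investigators should check for mainly anterior–posterior orientations in the deep frontal crossing, and verify alignment despite atrophy. If both hold, they should divide each voxel's directional amplitudes there by the corresponding across-participant standard deviations and retrack with unchanged settings. Recovery of tracer-consistent routes would point to a tracking artefact. Both results should be reported, as the method is unproven in older brains and untested with multi-tissue deconvolution.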